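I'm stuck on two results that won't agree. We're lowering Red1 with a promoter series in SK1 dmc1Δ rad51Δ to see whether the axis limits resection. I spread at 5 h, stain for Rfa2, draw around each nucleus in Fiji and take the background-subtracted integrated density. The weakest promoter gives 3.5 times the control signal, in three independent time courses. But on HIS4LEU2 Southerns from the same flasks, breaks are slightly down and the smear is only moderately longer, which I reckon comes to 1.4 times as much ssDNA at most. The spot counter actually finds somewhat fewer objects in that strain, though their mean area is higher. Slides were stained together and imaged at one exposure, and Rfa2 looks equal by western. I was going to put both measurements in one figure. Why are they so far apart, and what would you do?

My best bet is that RPA clumps inflate your Rfa2 signal. Fewer, larger objects would fit that, but I wouldn't take either ratio literally. I'd consider these causes, in order.

- Large RPA clumps in DAPI-poor regions become more common as Red1 falls. Their nature is unclear, but they also form in rad50S cells, which make breaks without resecting them, so they don't report resection. Your outlines include them, background subtraction won't remove them, and a western wouldn't reveal them.
- Long tracts drop out of the smear. Once resection passes a restriction site, it no longer cuts, and molecules can run above the parental band. That also makes breaks look reduced. Quantify those bands as a fraction of the lane, subtracting 0 h, or try a digest with more distant sites.
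- The mutant spreads differently. Compact nuclei merge foci and can retain more free RPA, while large outlines magnify background errors. Compare nuclei of matched DAPI area using local background.
- HIS4LEU2 is unrepresentative, since Red1 dependence varies between regions. Probe a second hotspot.

Start with the images you have, to see how much of the gap clumps explain. Check for saturation and plot integrated density against nuclear area. Pick out clumps blind, by large area and low DAPI, since brightness alone could catch long tracts. Keeping clump-bearing nuclei, measure signal in clumps, in chromosomal foci and tracks, and between them, where excess suggests retention or background. See whether the intermediate promoters follow the same trend.

Next, stain rad50S versions of each strain to set the cutoffs, since a break-free control could miss clumps. Masking is only a precaution, so check that rad50S falls near baseline and that strain differences survive changing the cutoffs. Low Red1 also weakens arrest, so check spindles and score Zip1-positive nuclei before prophase exit.

If a gap remains, slot blot native and denatured aliquots of your leftover DNA, probe with total genomic DNA, and subtract the 0 h native fraction. A ratio near 3.5 means the Southern undercounts, while one near 1.4 points to the staining. Confirm that replication has finished in both strains, because forks contribute ssDNA and RPA too. If you need actual tract lengths, use S1-seq.

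You can still show both in one figure, with per-nucleus Rfa2 outside clumps, clump frequency in at least 100 nuclei per strain, and representative images. Base the resection claim on the Southern, and don't claim 3.5 times more ssDNA.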